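Lock an uncertain part of a model, and the adjustable parts will bend to make up for it, often without spoiling the fit.

A thin polymer film flattens faster on a nonstick coating because it slides. If the analysis holds sliding at zero, the only available explanation is a runnier liquid. The curve fits well, but the viscosity can be severalfold too low.

Chemists obtain the rate at which an electron hops between two sites from magnetic resonance spectra. Borrowing a fixed line width from a one-site molecule ignores narrowing caused by hopping, and probably pushes the fitted rate up. In each field, the error surfaces far from where it entered.

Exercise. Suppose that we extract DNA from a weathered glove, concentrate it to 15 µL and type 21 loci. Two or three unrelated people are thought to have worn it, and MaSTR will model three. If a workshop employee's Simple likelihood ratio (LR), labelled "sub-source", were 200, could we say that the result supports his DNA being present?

Solution. The count is locked, as the sliding and line width were, while genotypes and proportions adjust. If only two people left DNA, the third component is barely constrained. The analogy cannot tell us which output suffers. In MaSTR it is the Simple LR, which exceeds 1 for non-contributors in overcounted good-quality mixtures, probably because they can match different components at different loci. Weathered DNA needs its own check, but 200 could be false support.

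Base the statement on the Overall LR. Its label is "sub-sub-source", yet it addresses contribution by holding the employee in one position across all loci and then averaging over positions. Run two and three contributors, reporting any disagreement. Also overcount known, similarly degraded mixtures by one. Non-contributors' Overall LRs should stay below or near 1.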